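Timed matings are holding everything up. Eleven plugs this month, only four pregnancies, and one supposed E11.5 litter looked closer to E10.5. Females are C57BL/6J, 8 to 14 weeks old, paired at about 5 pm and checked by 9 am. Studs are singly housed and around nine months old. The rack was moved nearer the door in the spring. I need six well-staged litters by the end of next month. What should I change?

I'd bring in younger studs and move the rack back this week, while increasing the number of pairings. Four from eleven is on the low side even for B6, but with your deadline it is better to change several things together.

1. Use proven males aged three to six months, rested for two or three days between plugs. Nine months isn't necessarily too old, so check your records: failures clustered under particular males implicate them, while failures across all males suggest the room.
2. Get away from the door, because noise, vibration and stray light can disrupt early pregnancy. Check the light timer too.
3. Give females soiled male bedding three days before pairing, and choose those with a swollen, pink, moist vaginal opening. After plugging, keep them with familiar females, away from unfamiliar males.
4. Weigh at plug and E7.5 to E8.5. A gain of about 2 g suggests pregnancy. Recheck doubtful females at E10.5 before reusing them.
5. Call noon on plug day E0.5, check by 7 or 8 am, and separate every pair each morning. One young litter can reflect ordinary variation or delayed development, so stage by somites, expecting roughly 35 at E10.5 and 45 at E11.5.

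At your present rate, six litters takes about 17 plugs, so aim for 20 to 24 over the next three weeks. If you have fewer than three pregnancies by then, order timed-pregnant females, provided wild-type embryos will do. Ask about delivery dates now.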